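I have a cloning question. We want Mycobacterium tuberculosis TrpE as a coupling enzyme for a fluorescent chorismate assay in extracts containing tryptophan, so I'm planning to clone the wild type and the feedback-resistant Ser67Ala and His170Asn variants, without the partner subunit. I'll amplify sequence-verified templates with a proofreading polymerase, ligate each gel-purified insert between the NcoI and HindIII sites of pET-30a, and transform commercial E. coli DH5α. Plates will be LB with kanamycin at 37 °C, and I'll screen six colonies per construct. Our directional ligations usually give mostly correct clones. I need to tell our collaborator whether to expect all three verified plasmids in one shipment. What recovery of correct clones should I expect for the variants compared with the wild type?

Let's begin with what differs among your three ligations. The inserts have the same length and ends, and each variant differs from the wild type at a single codon. Amplification and ligation should barely notice that, so a real difference in recovery would probably have to come from the proteins affecting the cells.

Could they? A feedback-resistant TrpE might keep consuming chorismate when tryptophan would have restrained the wild type. Omitting the partner subunit doesn't entirely prevent this, because TrpE can use free ammonia. With abundant enzyme, the drain could compromise aromatic amino acid, folate and quinone synthesis, favouring clones with broken inserts.

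Now ask how much enzyme these cells will contain. Your gene sits behind a T7 promoter, and DH5α has no T7 RNA polymerase. Stray transcription should supply only a trace of protein, working with little free ammonia at cellular pH. LB also provides aromatic amino acids, easing demand for chorismate. You are probably far below the level at which feedback resistance becomes a burden, so cooler plates or added glucose should buy little. The question deserves another look when you move to an expression strain.

Next, consider whether six colonies are enough. One would be a gamble, but the benefit of picking more soon flattens out. Even if only half were correct, six would miss just once in sixty-four attempts, and you would recover all three constructs about ninety-five times in a hundred. Your usual ligations do better than that, and proofreading should keep new mutations uncommon in a gene of this size.

I would expect mostly correct clones for both variants, at about the same rate as the wild type, and I am fairly confident of that. Keep the plan and tell your collaborator to expect one shipment. Before ordering primers, confirm that none of the three inserts contains an internal NcoI or HindIII site, and before shipping, sequence each complete insert with its junctions to verify the substitution and reading frame.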